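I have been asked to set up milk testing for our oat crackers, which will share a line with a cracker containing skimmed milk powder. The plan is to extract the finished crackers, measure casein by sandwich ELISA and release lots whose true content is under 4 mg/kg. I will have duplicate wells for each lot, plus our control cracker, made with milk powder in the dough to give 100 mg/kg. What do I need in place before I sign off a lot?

My decisions fall at 4 mg/kg, but my control only tells me the recovery at 100. For egg in baked wheat cookies, the Morinaga ELISA recovers about half as large a share at trace levels as at high ones, so a correction from a concentrated control halves the answer. That isn't established for casein in crackers, so I need one check.

I'll mix a diluted milk powder premix into our normal dough and bake it as usual, aiming for 4 mg of casein per kg of finished cracker. Then I'll assay three separate extractions beside the control and a milk-free blank. Each recovery is the reading divided by the true content. Meanwhile, I'll hold any lot that would fail at a plausibly low recovery.

If the recoveries agree, tightly enough to expose a gap that would change a release, I'll keep one factor. If the low batch recovers clearly less, I'll remake it from a fresh premix, since underdosing would look the same. If the gap persists, I'll calibrate with crackers baked at levels on both sides of 4 mg/kg.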